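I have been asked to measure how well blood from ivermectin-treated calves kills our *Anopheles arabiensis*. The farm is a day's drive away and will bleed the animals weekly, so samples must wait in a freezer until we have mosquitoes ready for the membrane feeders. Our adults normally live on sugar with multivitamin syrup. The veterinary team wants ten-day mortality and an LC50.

What will go in the feeder? Mosquitoes may refuse thawed whole blood. Plasma is tempting, but at equal ivermectin concentrations it kills fewer *An. dirus* and more *An. minimus* than blood does, while controls look normal. I cannot even guess the direction for my species.

I will have plasma separated and frozen at collection, then add fresh, compatible cattle red cells to a hematocrit of 0.35. Meal concentration will be plasma concentration × 0.65. Equivalence to fresh blood is unproven, so I must compare the two at matched, partly lethal concentrations.

Our diet needs changing too, since prolonged vitamins can inflate the LC50. A short course appears to help control survival with much less distortion. Adults will get 5% syrup with 5% sucrose for 48 hours after emergence, then 10% sucrose, then water for 16–20 hours before feeding at 5–7 days old. Engorged females go back on sucrose.

That schedule rests on little evidence, from other species, so I will check baseline mortality and LC50 against cohort mates given only sucrose.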